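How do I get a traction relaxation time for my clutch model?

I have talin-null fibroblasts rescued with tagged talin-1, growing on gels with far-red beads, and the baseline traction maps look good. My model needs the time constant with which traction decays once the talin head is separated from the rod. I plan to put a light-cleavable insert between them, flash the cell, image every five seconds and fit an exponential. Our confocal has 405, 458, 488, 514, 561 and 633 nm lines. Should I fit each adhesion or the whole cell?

Settle the release first, because either fit could end up timing your switch. Tension does not guarantee that PhoCl or PhoCl2c separates quickly. In talin, expect cells to stay spread even near 1,000 mW/cm² at 405 nm, where light damage can imitate release. The reason is unknown, and other proteins may differ.

Use the noncovalent AsLOV2-Zdk2 pair, which holds about 10 pN for minutes in darkness. Split talin after residue 447 and coexpress head–mCherry–AsLOV2 with Zdk2–YPet–rod. Choose the V416L variant, whose slow rebinding limits reconnection between pulses. Confirm that the chains restore spreading together in the dark and that neither does alone.

Image the chains at 514 and 561 nm, avoiding 488 nm. Release them with repeated 458 nm pulses, starting near 3 mW/cm² with four scan iterations. The rod should move inward while the head stays behind, with collapse in tens of seconds. An identically illuminated, light-insensitive AsLOV2 control should keep pulling.

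Then fit each cell. If traction falls as fast as the colors separate, report your time constant as an upper bound.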